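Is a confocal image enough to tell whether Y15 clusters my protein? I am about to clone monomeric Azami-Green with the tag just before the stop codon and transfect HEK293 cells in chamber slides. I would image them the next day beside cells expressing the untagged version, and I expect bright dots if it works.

Most people would append the tag and look for dots, but both choices can mislead. Ending on Y15 gives weak assembly, so put it at the N-terminus or follow it with an HA epitope.

Even then, monomeric Azami-Green clusters while looking diffuse, because visible puncta depend on the cargo's own oligomerization. Measure fluorescence anisotropy too: energy transfer between clustered fluorophores pushes it below the untagged value. To get dots, co-express a tagged tetramer as a scaffold. For your question, use the N-terminal fusion and accept diffuse fluorescence with lowered anisotropy as clustering.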